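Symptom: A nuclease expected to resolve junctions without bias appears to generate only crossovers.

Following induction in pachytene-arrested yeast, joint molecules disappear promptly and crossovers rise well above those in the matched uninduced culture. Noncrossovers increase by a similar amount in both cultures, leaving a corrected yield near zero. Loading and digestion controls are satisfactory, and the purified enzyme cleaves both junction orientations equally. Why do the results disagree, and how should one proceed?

The subtraction is the first suspect. It assumes that background noncrossover formation continues unchanged after induction. However, arrested cells keep making double-strand breaks, and the nuclease probably consumes young intermediates that would otherwise become noncrossovers through strand annealing or dissolution. Noncrossovers made by cleavage then replace those lost, and the corrected yield approaches zero even if cutting is unbiased.

1. Plot uncorrected products and joint molecules for both cultures. Crossovers accounting for about half of the lost joint molecule signal would fit unbiased cleavage, but continuing breakage can inflate that fraction.
2. Let junctions accumulate, then stop new breaks, for example with 1 µg/mL rapamycin at seven hours in a REC104-FRB anchor-away strain. Induce about an hour later and sample every 15 to 30 minutes initially. Confirm that both products plateau with rapamycin alone, then compare their gains from the time of induction.
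3. Check what the assay detects. Noncrossovers usually register only if a marker is converted, so compare both products among molecules scored at that marker.
4. If ambiguity remains, deplete Sgs1 or Top3 in both cultures at induction to reduce the competing route, and include a catalytically dead nuclease. Depletion can itself alter the intermediates, so check them on two-dimensional gels.

If the excess survives these tests, it may well be real. A double Holliday junction gives a crossover when its two junctions are cut in opposite orientations, and bound meiotic proteins could impose that relationship on an enzyme with no preference on naked single junctions. Repeating the experiment in msh4Δ would test this.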